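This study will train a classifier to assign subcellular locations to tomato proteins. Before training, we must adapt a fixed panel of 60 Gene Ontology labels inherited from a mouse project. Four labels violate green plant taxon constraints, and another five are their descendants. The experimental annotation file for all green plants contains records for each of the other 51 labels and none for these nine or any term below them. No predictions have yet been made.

We will delete the four violating labels and their five descendants, and train on the remaining 51.

Deleting a branch causes harm when terms curated for plant genes lie beneath a term marked as non-plant, or when the deletion extends to regulatory terms that plants use. In that situation, the allowed set should be built upward from experimental annotations across the clade, with conflicts reviewed individually. Here, the clade-wide file has no records anywhere in the affected branches, and a panel of locations contains no regulatory terms. The deletion therefore loses no experimentally supported plant annotation, and building upward would select the same 51 labels. There are also no existing predictions to transfer to allowed ancestors.

We will record the ontology release, the annotation file date and the nine removed identifiers. We will then count the training examples for each retained label and note any with too few for reliable evaluation. Precision and recall will be reported per label on held-out experimental annotations, with close homologues kept in the same partition.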